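Dear colleague,

A hasty reader, finding myelin transcripts in astrocytes purified from young mouse forebrain, would conclude that astrocytes make them. But the antibody beads used for purification also collect cells of the myelin-forming lineage, probably because some carry the same surface antigen.

Plankton surveys have a similar trouble. PCR primers regarded as specific to the diatom Pseudo-nitzschia also match another genus in Arctic water. Its product is of a plausible size, so an extra species enters the list. In each case, an identifier proves less exclusive than its reputation. Now to your plan.

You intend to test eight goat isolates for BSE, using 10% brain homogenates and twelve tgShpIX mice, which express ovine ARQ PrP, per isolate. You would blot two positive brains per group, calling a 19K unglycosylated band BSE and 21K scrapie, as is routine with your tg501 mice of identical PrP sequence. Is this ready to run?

Not yet, because you are carrying a one-feature definition into a new setting, where other populations may satisfy it. Your band corresponds to the antigen or primer site, and scrapie is the intruder. Some classical scrapie gives 19K in ARQ mice, probably through selection of a minor component, and you would call it BSE.

Here my comparison runs out, because you could also miss real BSE. Reference goat BSE gives 21K in very roughly one positive tgShpIX brain in six, although it gives only 19K in tg501. The reason is unproven, and the evidence is thin.

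Please divide each homogenate among ARQ, ovine VRQ and bovine PrP mice, with BSE and scrapie references in each. Blot every positive brain. Calculate efficiency as the fraction positive times a score rewarding short survival, and flag isolates that do worse in VRQ mice than in both others. Exclude BSE only when profile and blots both support scrapie.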